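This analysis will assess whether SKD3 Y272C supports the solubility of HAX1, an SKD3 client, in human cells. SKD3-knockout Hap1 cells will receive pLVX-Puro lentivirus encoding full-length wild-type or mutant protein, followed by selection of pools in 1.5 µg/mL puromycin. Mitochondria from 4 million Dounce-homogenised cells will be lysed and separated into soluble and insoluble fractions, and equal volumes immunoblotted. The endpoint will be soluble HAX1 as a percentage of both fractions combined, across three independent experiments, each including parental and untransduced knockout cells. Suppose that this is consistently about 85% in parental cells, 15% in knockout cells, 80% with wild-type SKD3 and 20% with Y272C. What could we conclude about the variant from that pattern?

Let's start with what a solubility assay relies on. It works best for a protein that dissolves readily in the lysis buffer unless it has aggregated. HAX1 is largely disordered and associates with mitochondrial membranes, so we might worry that it pellets through incomplete extraction, or aggregates during handling. But we recover 85% as soluble in parental cells and 80% after wild-type rescue. Handling would have to strand most of the HAX1 selectively in the knockout and mutant samples, every time, to create this pattern. The method evidently suits this client, and taking a percentage of both fractions largely cancels differences in mitochondrial yield.

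Next we can ask whether separate transductions gave us unequal doses. They could differ somewhat, but we are using the same vector and promoter, with coding sequences differing at one codon. Puromycin removes untransduced cells, and pools average over many integration sites. Differences in copy number might plausibly give us a roughly twofold difference in transcript. To leave a functional protein at nearly the knockout level, we would probably need expression to fail almost completely, which is unlikely in a selected pool. An SKD3 blot of the same fractions would confirm expression and show whether the mutant protein is itself unstable or insoluble, either of which would be a consequence of the mutation.

Now we put the numbers on the board. Knockout costs 70 percentage points of solubility. Wild type restores 65, while Y272C restores only 5, or about 8% of the wild-type rescue.

We can conclude that Y272C is severely defective in maintaining HAX1 solubility in these human cells, behaving close to a null for this client. We shouldn't claim residual activity from 20% versus 15%, and this endpoint alone doesn't tell us whether the defect lies in disaggregation itself or in the protein's folding, stability or maturation.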